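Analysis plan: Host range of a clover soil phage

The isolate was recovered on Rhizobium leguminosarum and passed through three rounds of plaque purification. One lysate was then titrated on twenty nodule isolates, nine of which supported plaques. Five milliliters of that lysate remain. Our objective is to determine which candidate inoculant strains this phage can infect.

Purity will be assessed first, since a second phage could have survived purification and supplied some of the nine hosts. We will sequence the remaining lysate, review every well-covered de novo contig, and plot capsid and full tail measurements from electron micrographs. If two types emerge, we will pair genomes with particles tentatively using tail A / tail B ≈ tape measure gene length A / gene length B, provided the tail difference clearly exceeds scatter. Attribution to one phage will require one genome, one particle type and PCR-matched plaques across hosts, with uninfected lawns testing negative. Otherwise, we will report the lysate's range.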